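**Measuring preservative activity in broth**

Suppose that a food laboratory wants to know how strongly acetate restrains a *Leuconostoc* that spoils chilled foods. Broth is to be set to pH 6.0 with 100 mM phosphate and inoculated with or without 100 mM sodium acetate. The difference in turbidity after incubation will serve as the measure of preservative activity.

Turbidity readings reflect how cells respond to the whole medium, including acid and buffer acting together. A buffer-only control cannot detect that joint action. In *C. difficile* DSM 12056 near pH 6, 100 mM phosphate is harmless by itself but makes an otherwise harmless dose of succinate severely inhibitory. Whether *Leuconostoc* and acetate behave similarly has to be tested directly.

Grow cultures with and without acetate at 0, 10, 50 and 100 mM phosphate. At each level, calculate inhibition as 1 − (OD with acetate ÷ OD without). Measure pH at both ends of incubation, since this organism acidifies weakly buffered broth. Also run a pair in which NaCl replaces the planned buffer at equal ionic strength.

When inhibition changes across the series, exclude pH differences, then try the weakest buffer that limits drift to about 0.2–0.3 units. Should the change persist, reduce total salt if NaCl matched to that buffer reproduces it, and replace the buffer if it does not. When growth is normal and inhibition is unchanged, retain 100 mM phosphate.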